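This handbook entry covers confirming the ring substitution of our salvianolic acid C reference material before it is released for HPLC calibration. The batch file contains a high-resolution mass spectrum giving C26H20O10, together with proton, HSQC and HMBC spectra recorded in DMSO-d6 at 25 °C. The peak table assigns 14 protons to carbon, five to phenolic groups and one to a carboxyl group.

1. Compare the peak table with the formula. A shortfall in such acids can mean that C–H signals have broadened out of sight, which calls for a recount with D2O. Here, 14 + 5 + 1 = 20, so none is hidden.
2. Read ring substitution directly from the existing multiplets and HSQC. Because the count is complete, neither D2O nor a heated run is needed.
3. Confirm the linkages by HMBC, since isomers share a formula, and sign off the identity if they agree with the reference assignment.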